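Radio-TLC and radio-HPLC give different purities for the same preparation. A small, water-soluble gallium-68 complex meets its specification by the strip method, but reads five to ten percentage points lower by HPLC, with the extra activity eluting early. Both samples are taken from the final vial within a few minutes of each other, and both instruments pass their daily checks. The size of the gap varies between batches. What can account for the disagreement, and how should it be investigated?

The likeliest explanation is a polar impurity that HPLC resolves but the strip counts as product. This could be weakly bound gallium, a labelled precursor fragment or a radiolysis product, all of which vary between batches. Alternatively, HPLC may release gallium through an acidic eluent, or some intact complex may elute early because the injection is too large or too rich in ethanol.

Start by collecting both HPLC peaks, running each on the strip and reinjecting them. If the early fraction stays early on HPLC but runs as product on TLC, the strip is missing an impurity. If the main fraction generates another early peak, suspect dissociation and try a less acidic eluent. If the early fraction now elutes as product, inject less and dilute in the starting mobile phase.

Also run a ligand-free labelling mixture by both methods to locate uncomplexed gallium. An early peak that grows with time and activity concentration suggests radiolysis, which ascorbate may suppress. Check column recovery too, since retained colloid or product distorts the percentages.

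If the strip is at fault, change its support or mobile phase until the impurity separates. If the product itself elutes near the void, try a column designed for polar compounds. Meanwhile, do not release batches on TLC alone.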